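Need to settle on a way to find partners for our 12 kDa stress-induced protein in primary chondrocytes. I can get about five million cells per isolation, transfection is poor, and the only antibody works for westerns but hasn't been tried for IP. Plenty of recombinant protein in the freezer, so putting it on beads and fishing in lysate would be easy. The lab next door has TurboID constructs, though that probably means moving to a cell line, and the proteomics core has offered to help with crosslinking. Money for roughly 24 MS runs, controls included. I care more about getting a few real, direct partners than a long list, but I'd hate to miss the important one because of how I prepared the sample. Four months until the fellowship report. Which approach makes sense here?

I'd crosslink intact primary chondrocytes and immunoprecipitate the endogenous protein, provided the antibody works. This preserves weak or stress-dependent contacts that lysis could destroy.

Spend three weeks testing that by western. Try 0.5 to 1 mM DSP for 30 minutes at room temperature, quench with 50 mM Tris, and check recovery with and without crosslinker, which can mask the epitope. Let cells recover from isolation before stressing them, and blot the pellet too, in case your protein becomes insoluble.

Use twelve runs for three independent preparations, comparing specific antibody with IgG in stressed and unstressed cells. Pool isolations if the pilot demands it. Spend six on recombinant pulldowns from stressed lysate versus control beads, and reserve six for pilots and repeats. Ask the core for on-bead digestion, and couple the antibody covalently to limit IgG background.

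If the IP fails, make the recombinant pulldown your main screen, with brief washes and two attachment chemistries, since a small bait is easily obscured. It can miss partners requiring modifications or already locked in complexes. Holding some lysate at pH 2 for one minute on ice may free the latter. Neutralize and use it promptly, alongside untreated lysate. I'd skip TurboID here because it is three times your protein's size, reports proximity and means changing cells.

Neither screen proves direct binding, so keep the last six weeks for testing three to five purified candidates against your recombinant protein by SPR or ITC. Before dropping a noncovalent homodimer, whose interface could hide the site, split it on the SPR chip with a brief acid pulse, confirm that the immobilized signal halves, and retest with specificity controls.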